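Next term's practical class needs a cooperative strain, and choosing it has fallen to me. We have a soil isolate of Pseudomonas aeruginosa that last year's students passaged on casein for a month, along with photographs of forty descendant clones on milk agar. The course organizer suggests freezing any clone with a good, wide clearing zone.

A wide zone isn't enough. In casein-evolved PAO1, rpoS mutants clear milk while freeloading on secreted aminopeptidase, and can approach one cell in four. I'll patch candidates on ammonium-free M9 with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate as the only nitrogen, rejecting any with marginal or no growth after 24 hours at 37°C. That test is unproven in our strain, so the ancestor must pass and a known rpoS mutant must fail. Before freezing anything, I'll check that my favorites grow well alone on casein and the rejects don't.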